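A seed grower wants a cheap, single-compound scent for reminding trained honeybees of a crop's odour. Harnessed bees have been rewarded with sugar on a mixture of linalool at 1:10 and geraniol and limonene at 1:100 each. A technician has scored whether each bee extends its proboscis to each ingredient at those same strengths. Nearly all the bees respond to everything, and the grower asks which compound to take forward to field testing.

**1. Can the grower simply choose the cheapest?**

Not yet. Strong odours trigger extension even when weakly learnt, so yes/no scores can conceal unequal memories.

**2. What should the technician do first?**

Test blend-trained bees with every ingredient at 1:1000, tenfold below the weakest training concentration. Confirm that separate bees can learn and discriminate each at that dilution.

**3. Which compound goes forward?**

Choose whichever keeps responses near the blend's level while others fall. Evidence for this dilution is narrow, so dilute further if all still match the blend.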